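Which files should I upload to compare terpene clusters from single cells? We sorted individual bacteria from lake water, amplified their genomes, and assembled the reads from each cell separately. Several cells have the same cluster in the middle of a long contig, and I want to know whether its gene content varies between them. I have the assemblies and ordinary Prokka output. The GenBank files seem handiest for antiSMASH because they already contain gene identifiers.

Prokka's default output omits protein-coding genes that overlap an RNA prediction, even a shaky tRNA on the reverse strand of the gene. A conserved enzyme can therefore look missing from a perfectly assembled stretch. Upload the unannotated assemblies and let antiSMASH call genes with Prodigal (locally, use `--genefinding-tool prodigal`). That option cannot repair your GenBank files, because records containing genes bypass it. Copy your identifiers across afterwards using coordinates and strand, and run tblastn before concluding that any cell's cluster lacks a gene.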